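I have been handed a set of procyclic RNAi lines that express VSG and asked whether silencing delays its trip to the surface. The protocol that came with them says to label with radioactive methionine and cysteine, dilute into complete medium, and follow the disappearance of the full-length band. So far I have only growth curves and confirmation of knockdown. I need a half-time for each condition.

Everything will be divided by my first sample, so I need labeling to be over when I take it. Can I trust dilution for that? Not always, because certain lines like these incorporate for up to 30 minutes more. A fifth more label would stretch the time to half the starting signal by about a quarter. Rescaling to the peak would not rescue me, as VSG is already leaving by then.

The evidence is thin, so I will check my own cells. I'll chase induced and uninduced cultures with and without cycloheximide, trying 10–100 µg/mL, and harvest at 0, 5, 10, 20 and 30 minutes. What I care about is cellular full-length VSG plus the fragment in the medium.

If that total grows without drug, the lowest effective dose goes into the prewarmed chase medium for every culture. If it stays put, I'll skip it. Then I can run three biological replicates for four hours, fit exp(−kt), and calculate ln(2)/k. I should also compare late slopes with and without drug, in case stopping translation changes transport.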